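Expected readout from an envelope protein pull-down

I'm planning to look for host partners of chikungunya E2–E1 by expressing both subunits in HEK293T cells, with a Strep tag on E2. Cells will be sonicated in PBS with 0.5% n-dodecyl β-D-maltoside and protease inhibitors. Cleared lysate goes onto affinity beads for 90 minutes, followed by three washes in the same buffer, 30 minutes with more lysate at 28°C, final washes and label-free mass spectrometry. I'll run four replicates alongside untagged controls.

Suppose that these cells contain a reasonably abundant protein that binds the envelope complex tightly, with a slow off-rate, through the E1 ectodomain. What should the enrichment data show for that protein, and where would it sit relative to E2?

Let's draw the chain: bead, Strep tag, E2, E1, host protein. We need every link to survive roughly two to three hours.

Could the detergent strip E1 from E2? At 0.5%, dodecyl maltoside is about 10 mM, some sixty times its critical micelle concentration. That is 5 mg/ml of detergent against perhaps 0.5–1 mg/ml of lipid, so the membranes dissolve. But E1 and E2 share an extensive ectodomain interface, which a mild nonionic detergent has little ability to disrupt. Their natural trigger for separation is acid, around pH 6 or below, and we are at about 7.4. Even losing half the E1 would cost only about one log2 unit of enrichment. We would need nearly complete loss to hide a good partner, which is unlikely here.

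Next, we set the partner's off-rate against the clock. At an illustrative 10⁻⁴ per second, its half-life is about two hours, so fifteen minutes of final washing loses around 10%. The 28°C step speeds exchange, but fresh lysate replenishes the partner at the same time.

Does anything run out? Ten million cells with roughly a million bait molecules each give about 17 pmol, against typical bead capacities of hundreds of picomoles or more. A partner at 100,000 to a million copies per cell supplies about 2–17 pmol, or 2–17 nM in a millilitre. It may not fill every E1, but tight binding should recover far more than the femtomoles we need for detection.

We should therefore see the protein strongly and consistently enriched over the untagged controls, in the same upper-right region of the volcano plot as E2 and E1. Its molar abundance will probably be below E2's, although its fold enrichment could be similar, since that also depends on control background. Strong E1 recovery in the same data will confirm that the bait stayed intact.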